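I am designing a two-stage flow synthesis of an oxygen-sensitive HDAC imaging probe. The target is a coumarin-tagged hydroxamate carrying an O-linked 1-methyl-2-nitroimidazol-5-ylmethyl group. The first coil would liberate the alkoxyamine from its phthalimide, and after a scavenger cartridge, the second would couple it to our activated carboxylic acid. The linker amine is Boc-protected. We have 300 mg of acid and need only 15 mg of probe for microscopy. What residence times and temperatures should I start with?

I would replace this sequence with a small batch alkylation of the hydroxamic acid. Your first coil generates an unstable hydroxylamine. Its lifetime and decomposition pathway are unknown, so even immediate use in flow cannot be assumed to work.

Leave the Boc group in place. Stir the acid with 1.5 equivalents of carbonyldiimidazole in dry THF for an hour, add 2 equivalents of hydroxylamine hydrochloride, and isolate the hydroxamic acid after 18 hours. Separately prepare the nitroimidazolylmethyl chloride from the alcohol, taking precautions for a potent alkylator.

Give the hydroxamic acid 20 minutes with 1.0–1.1 equivalents of sodium hydride in dry DMF at −5 °C. Add a matching amount of chloride and continue for 18 hours at ambient temperature. Keep this mixture out of the coils and never heat it, because it can run away.

The O-alkyl product typically forms in 70–85% yield, but that figure comes from a different scaffold, so test a little of your coumarin first. Establish oxygen attachment by carbon NMR, then deprotect and remove any unmasked probe by HPLC.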